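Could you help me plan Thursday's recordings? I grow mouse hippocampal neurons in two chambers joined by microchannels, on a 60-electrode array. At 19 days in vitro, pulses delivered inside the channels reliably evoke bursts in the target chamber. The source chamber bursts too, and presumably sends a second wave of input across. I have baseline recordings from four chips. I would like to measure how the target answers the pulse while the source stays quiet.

Most people would put tetrodotoxin (TTX) in the source well and trust a counterflow to confine it. That can cost you roughly nine tenths of your evoked target responses, probably because TTX seeps into the channels and disables the axons you stimulate. Block the source's excitatory synapses instead, which leaves conduction intact.

1. Take a fresh baseline with 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart).
2. Add CPP and CNQX to the source at 50 µM each, blocking NMDA and AMPA/kainate receptors.
3. Keep the target's fluid level about 2 mm higher, and discard the first 20 minutes.
4. Repeat the train, counting spikes per electrode 10–300 ms after each pulse in both chambers.
5. Run a sham medium exchange as a control.

Source bursts should vanish while target responses persist. If the target fades, check for antagonist leakage. Inspect the source for leftover firing too, since intrinsic and directly evoked antidromic spikes survive. The evidence comes from one device design, so confirm this on one chip before treating the rest.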